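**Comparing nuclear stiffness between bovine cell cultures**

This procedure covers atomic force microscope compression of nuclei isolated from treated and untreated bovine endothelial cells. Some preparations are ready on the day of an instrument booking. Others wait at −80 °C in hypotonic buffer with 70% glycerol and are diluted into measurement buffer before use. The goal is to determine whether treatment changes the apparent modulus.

1. Give both groups the same storage history. Thawed nuclei can stay roughly a quarter narrower and a third shorter despite dilution, which might double their apparent modulus and mimic a treatment effect.
2. Fit each curve using that nucleus's measured width and height, because fresh dimensions can misrepresent stored material.
3. Plot modulus against size at matched indentation and frequency, since smaller nuclei tend to appear stiffer.
4. Check at least 20 fresh and 20 thawed nuclei from one preparation, because these estimates are tentative and may differ in cattle.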